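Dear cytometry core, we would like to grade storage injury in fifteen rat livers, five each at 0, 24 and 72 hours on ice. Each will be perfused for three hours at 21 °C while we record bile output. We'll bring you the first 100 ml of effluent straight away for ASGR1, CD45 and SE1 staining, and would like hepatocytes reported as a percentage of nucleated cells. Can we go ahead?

Thank you for the details. Your organs will shed cells for three hours, while we would see only the leading edge of that release. A slice of a process can misorder groups if the treatment shifts when things come out, or how many survive to be recognised.

With these storage times, it does misorder them. Expect the first effluent of the 72-hour group to show a hepatocyte percentage some eight times below that of the 24-hour group. Our report would then imply that two more days on ice improve a liver. The cells may be lysing during storage or detaching only under sustained flow, but neither has been proved.

Severely injured livers do yield intact hepatocytes as perfusion continues, so please bring us the perfusate from the entire recirculation instead. Divert the first 100 ml, recirculate about 400 ml for your three hours, and collect it well mixed, before any fresh flush. Hold duration and pressure limits constant, and move your booking so that we can spin at 200 g and stain within an hour of the finish. We'll count whole nucleated cells positive for ASGR1 and negative for CD45 and SE1, and send absolute numbers too, because total cell release falls with injury.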